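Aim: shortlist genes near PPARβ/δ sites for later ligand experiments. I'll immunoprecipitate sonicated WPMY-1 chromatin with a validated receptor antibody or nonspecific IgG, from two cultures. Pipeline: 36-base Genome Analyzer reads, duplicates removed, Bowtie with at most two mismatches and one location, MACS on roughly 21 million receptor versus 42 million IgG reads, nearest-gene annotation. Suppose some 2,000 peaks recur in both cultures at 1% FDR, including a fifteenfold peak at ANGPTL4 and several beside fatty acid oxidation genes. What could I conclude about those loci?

Consider what the receptor experiences. In an untreated nucleus, it moves on and off response elements with RXR over seconds, and it needs no added agonist to do so. Assuming the usual formaldehyde fixation in the dish, it is trapped over several minutes, mostly where it spends the most time. It then stays tethered to a few hundred bases of DNA through cold lysis, sonication, antibody incubation and washing. Losses along the way reduce yield but give it little opportunity to move, so the recovered DNA reflects the basal occupancy you want before adding ligand.

Once that DNA is released, could sequencing, mapping or MACS invent a peak? Reads of 36 bases can be misplaced, but unique alignment and duplicate removal eliminate much of that trouble, and IgG fragments meet the same repeats and copy-number differences. With the libraries scaled for depth, an artefact would have to favour the receptor sample in both cultures, by fifteenfold at ANGPTL4. That is implausible, particularly at an established target. Short reads are more likely to cost you real sites in repetitive sequence.

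The receptor could also be caught merely passing through open chromatin, which IgG models imperfectly. That may explain some weak promoter peaks, but it is a poor explanation for strong enrichment at ANGPTL4 together with sites beside the expected fatty acid oxidation genes. A bound receptor may also contact a promoter beyond its nearest neighbour, which will misassign some distal peaks but is tolerable in a shortlist.

You could conclude that these loci are reproducibly occupied by PPARβ/δ, directly or through partners, in WPMY-1 cells under your culture conditions. The nearby genes are sound candidates. Rank them by enrichment, promoter proximity and the presence of a DR1 motif, use ANGPTL4 as the positive control, and let the ligand experiments establish which respond.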